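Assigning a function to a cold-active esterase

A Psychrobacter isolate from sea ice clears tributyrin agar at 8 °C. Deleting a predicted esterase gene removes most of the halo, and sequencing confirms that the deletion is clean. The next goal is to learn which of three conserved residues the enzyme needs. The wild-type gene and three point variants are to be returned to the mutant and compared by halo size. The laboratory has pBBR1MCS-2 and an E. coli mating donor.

All four comparisons depend on a plasmid that the mutant can maintain. Despite its broad host range, pBBR1MCS-2 can fail to replicate in Psychrobacter, leaving four correct constructs and no strains to assay. Experience differs between laboratories, and the plain vector supports complementation in at least one strain, so check this isolate directly.

Unless a vector is already known to replicate in it, begin with a shuttle carrying a native Psychrobacter replicon, such as pPS-BR. Alternatively, add the replication gene, promoter and origin from a Psychrobacter plasmid to pBBR1MCS-2, keeping the backbone's functions intact.

Before cloning any allele, mate the empty shuttle into the deletion mutant. Run plain pBBR1MCS-2 alongside if you hope to use it. Colonies with only the shuttle point to a replication barrier. Purify transconjugants and recover intact plasmid. Then grow them without antibiotic for as long as the halo assay lasts, and measure the fraction of colonies that remain resistant.

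Put all four alleles into the backbone that passes. Otherwise, a small halo caused by plasmid loss could be mistaken for a damaged enzyme.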